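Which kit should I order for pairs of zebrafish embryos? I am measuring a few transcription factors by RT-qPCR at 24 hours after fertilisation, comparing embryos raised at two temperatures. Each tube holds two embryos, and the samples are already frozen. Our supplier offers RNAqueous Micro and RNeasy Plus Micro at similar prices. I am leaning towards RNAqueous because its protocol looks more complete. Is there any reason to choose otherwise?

Best answer: Order RNeasy Plus Micro. With so little tissue, its gDNA Eliminator column alone removes nearly all genomic DNA. RNAqueous includes DNase, yet leaves more DNA to inflate your readings, and redigesting may not clear it.

Evidence for this preference is limited, so check your own extracts. Run qPCR on 2 ng of RNA without reverse transcription, with no-template controls, against a multicopy repeat and a reference gene amplifiable from genomic DNA. The repeat catches traces the gene misses. A faint repeat signal alone is acceptable. If both amplify, add heat-labile double-strand-specific DNase and retest.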